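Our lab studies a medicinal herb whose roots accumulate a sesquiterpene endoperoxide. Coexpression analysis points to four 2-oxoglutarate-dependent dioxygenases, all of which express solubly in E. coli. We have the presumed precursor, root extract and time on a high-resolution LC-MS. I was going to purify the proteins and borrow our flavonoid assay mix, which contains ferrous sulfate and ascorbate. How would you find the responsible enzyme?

Your flavonoid mix could make you overlook the right candidate. Its excess ferrous iron can rearrange a newly formed endoperoxide, leaving a compound with the right formula that no longer matches the root metabolite.

Keep chelators out of the purifications, and screen first with only the metal each protein brings along. Give 10 µM of each candidate 250 µM precursor, 2.5 mM 2-oxoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. Prepare a second row of tubes that also contain 100 µM FeSO₄. Hold both rows at 30 °C, and stop aliquots in unacidified methanol at intervals up to 2.5 hours.

Inject the root extract alongside them, and require a hit to match its endoperoxide in retention time as well as mass. An equal-mass peak that displaces it in the second row is probably an artifact. Support for this precaution is slim and comes from fungal work, so see whether iron and ascorbate cause the same change without protein. Before rejecting an inactive candidate, retest it with up to one equivalent of iron.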